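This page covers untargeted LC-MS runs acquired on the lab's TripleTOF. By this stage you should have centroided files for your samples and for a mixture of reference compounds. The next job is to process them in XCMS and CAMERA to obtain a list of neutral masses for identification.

1. Start centWave with `prefilter = c(0, 0)`. The default, `c(3, 100)`, can erase most adducts and fragments while sparing most [M+H]+ ions, so the table looks healthy.
2. Group with `groupFWHM`, relaxing or skipping `groupCorr` if known pairs separate. Real adducts can differ in peak shape.
3. Judge settings by whether reference compounds keep the companion ions visible in their raw spectra. CAMERA needs two related ions to infer a mass.
4. Compare with the prefilter on. The evidence for this advice is limited, and intensity scales vary between setups.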